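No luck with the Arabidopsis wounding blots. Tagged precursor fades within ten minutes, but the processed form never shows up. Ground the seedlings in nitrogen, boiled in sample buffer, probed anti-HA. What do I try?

Most likely the precursor is being cleaved and the HA-bearing piece is too small or short-lived to detect. Work out its expected size from the tag position and cleavage site, since the tag may not stay with the mature product.

If it is under about 15 kDa, use a 16% Tris-Tricine gel and stop before the dye runs off. Transfer to 0.2 µm PVDF in 20% methanol for about half your usual time, with a second membrane behind to catch anything passing through. Fixing the membrane in 0.2% glutaraldehyde in PBS for 20 minutes before blocking can improve retention.

On that gel, run samples frozen at 0, 0.5, 1, 2, 5 and 10 minutes, plus untagged seedlings. Add hot sample buffer while the powder is still frozen, because thawing can itself trigger cleavage. Include a similarly sized HA-tagged control if available. Losing that control points to the blot, while a fleeting early band points to turnover. Pieces with the same tag may blot unequally, so before calling the product absent, check its detection limit by spiking known amounts of the expected tagged fragment, synthetic or recombinant, into boiled untagged extract.

If the control shows but the product doesn't, pretreat with 50 µM MG132 for two hours. A stabilised precursor would suggest degradation, although MG132 also inhibits some cysteine proteases. Beyond that, try anti-HA enrichment, move the tag to the other end, use a GFP fusion to make the fragment larger, or look for it by targeted mass spectrometry of gel slices.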